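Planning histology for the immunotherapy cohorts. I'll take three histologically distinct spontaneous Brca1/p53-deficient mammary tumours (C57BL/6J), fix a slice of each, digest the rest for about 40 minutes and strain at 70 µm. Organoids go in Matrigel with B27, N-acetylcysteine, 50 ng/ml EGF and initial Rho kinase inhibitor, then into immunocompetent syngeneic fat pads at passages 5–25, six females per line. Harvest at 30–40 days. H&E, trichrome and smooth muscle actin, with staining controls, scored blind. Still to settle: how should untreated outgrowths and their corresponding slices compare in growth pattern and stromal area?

Organoid culture keeps the tumour epithelium, with its driver lesions and differentiation programme, while most fibroblasts, vessels and immune cells are lost. After transplantation, the carcinoma cells rebuild their architecture and recruit new stroma from the host. How much they recruit depends largely on their own signals.

Could digestion and 5–25 passages select cells that build a different tumour? That would require the original appearance to depend on irreplaceable stroma, or a clone with different morphology to take over. Here the graft returns to a mammary site in an immunocompetent host of the same strain, so the same stromal cell types are available. Clone frequencies and copy number will drift in Brca1/p53-deficient cells, but broad growth pattern is usually shared across much of a tumour, and three-dimensional culture tends to preserve it. Such drift is unlikely to erase the differences between three distinct tumours, and 30–40 days allows time for stroma to form.

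Untreated outgrowths should therefore resemble their corresponding slices in both growth pattern and approximate stromal area. On H&E, solid tumours should give solid outgrowths and gland-forming tumours should form glands again. Trichrome and stromal smooth muscle actin should broadly preserve the parental ranking, with some scatter among mice and sections. I'll score viable tumour, record passage number, and compare each line's six outgrowths with its own parent slice.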